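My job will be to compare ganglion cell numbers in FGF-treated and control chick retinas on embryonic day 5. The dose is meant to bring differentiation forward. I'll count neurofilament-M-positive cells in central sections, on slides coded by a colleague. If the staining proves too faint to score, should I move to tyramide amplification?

Faint signal invites biased scoring, but the coding keeps me from favouring either group.

I am, however, letting one stain decide what a cell is, and a reputation for specificity covers only the populations somebody checked. A supposedly kidney-specific gene-deletion tool in mice can also act in the spine, which routine surveys omit. Here the overlooked cells are precursors of every other neuronal class, which transiently carry neurofilament-M and RA4. Amplification would brighten them too, and faster neurogenesis could look like a preference for ganglion cell fate. Neither migrating shape nor vitreal position separates them.

I'll switch to Islet1 at 1:50 with Prox1 at 1:5,000, counting nuclei positive only for Islet1. Although it's day 5, accelerated retinas may already contain cholinergic amacrine cells, which would pass. I'll therefore exclude choline acetyltransferase-positive cells in both groups.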